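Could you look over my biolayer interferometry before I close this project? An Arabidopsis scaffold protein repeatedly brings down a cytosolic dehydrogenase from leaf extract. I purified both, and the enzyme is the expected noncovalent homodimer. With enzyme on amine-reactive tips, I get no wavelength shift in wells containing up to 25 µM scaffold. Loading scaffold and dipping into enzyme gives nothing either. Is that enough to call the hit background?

Not yet, because both layouts presented assembled enzyme. Your extract may have contained lone subunits, and if the scaffold grips the face where they meet, exchanging tip and well leaves that face covered. I would do the following.

Activate fresh tips lightly and load little enzyme, so that most dimers attach through just one subunit. Write down the loading shift. Dip into 10 mM glycine, pH 3, for 30–60 seconds, then return to assay buffer. Work toward pH 2 if necessary.

The essential check is that the loading shift settles at half its original value. A smaller drop could reflect surviving dimers, double attachment or separation during loading, and a negative on those tips would settle nothing.

Next, repeat your scaffold wells from 0.05 to 25 µM. Acid can make proteins sticky, so include an unrelated analyte, and also try scaffold against an unrelated protein given the same dip.

Report specific, dose-dependent signal as binding to the monomer, without claiming native folding or a role in leaves. This behavior is documented for only one protein pair, so yours may still be background. Call it that if properly halved tips stay blank.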